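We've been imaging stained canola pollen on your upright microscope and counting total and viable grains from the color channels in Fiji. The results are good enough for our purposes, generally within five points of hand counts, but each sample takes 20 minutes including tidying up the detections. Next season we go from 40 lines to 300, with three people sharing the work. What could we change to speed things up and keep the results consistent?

I'd keep your method and stop tidying detections by hand, since that is probably both the slowest step and the one where three people will differ most. At 20 minutes each, 300 lines take 100 hours before replication. Start by rerunning 20 to 30 existing samples, from good to poor, with no editing. If they are still within about five points of hand counts, with no bias at either end, you can drop the cleanup now.

If they aren't, fix whatever you correct most often. Touching grains are best dealt with by diluting and mixing the suspension, then applying Watershed. Size and circularity limits remove most debris, but keep them loose enough to retain shriveled grains in the total. If you've been deleting small magenta blobs, which can add to the viable count alone, give that channel its own higher minimum area, just below the viable grains of your smallest-grained line, and check the overlays for lost grains. Should clumps remain a problem, try Cellpose or StarDist to find the grains and keep your color rule to classify them. That takes more setup, so I'd only do it if the simple fixes fail.

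Next, separate imaging from analysis. Stain in batches of about a dozen, with the same volume and timing, and use a saved camera preset with fixed exposure and white balance, at the same lamp setting. Photograph fields in a set pattern until you have 300 to 500 grains, which gives a sampling error of roughly five points or better. Beyond that, another plant tells you more than another field. One shared macro can then process the folder unattended, saving a results file and overlays and flagging low counts or fields that disagree. Review only the flagged samples and a random 5 to 10%. Five to eight minutes of hands-on time per sample is a reasonable target.

Before the season, have all three people prepare and image the same ten samples. Then spread lines and replicates among them, record the operator, and include a check line daily to reveal drift. If flowering outruns you, fix mature buds just before opening in Carnoy's and stain them later, after confirming that this works with your stain.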